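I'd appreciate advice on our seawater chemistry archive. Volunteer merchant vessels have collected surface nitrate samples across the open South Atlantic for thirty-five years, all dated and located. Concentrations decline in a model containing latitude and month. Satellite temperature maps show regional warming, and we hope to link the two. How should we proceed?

Start with the temperature history of your collection points. Changing shipping lanes can introduce a trend as large as regional warming, in either direction, that survives your adjustments. Whether this affects your basin needs testing.

Subset the satellite grid to your bottles' cells and months, matching the nitrate aggregation and weighting. Model both this subset and the complete regional grid with month effects, centered latitude and a linear year term. Compare the annual slopes, including their intervals. If they differ, confine the nitrate result to the waters visited, since ships may simply have moved into nutrient-poor water.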